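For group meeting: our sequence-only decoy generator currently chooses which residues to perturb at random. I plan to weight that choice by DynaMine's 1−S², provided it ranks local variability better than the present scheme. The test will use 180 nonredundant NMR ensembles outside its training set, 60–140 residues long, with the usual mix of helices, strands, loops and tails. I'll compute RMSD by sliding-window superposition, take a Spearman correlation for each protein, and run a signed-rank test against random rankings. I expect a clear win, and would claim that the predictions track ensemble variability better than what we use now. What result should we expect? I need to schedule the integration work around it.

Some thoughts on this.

Random rankings have an expected Spearman correlation of zero, so the test asks whether DynaMine's correlations tend to be positive. It predicts backbone order from sequence and generally scores tails and loops as more flexible than helices and strands. Those regions also tend to vary most in NMR ensembles, and this set contains the necessary contrast.

A real relationship could be obscured by global superposition, which makes rigid segments look variable when they swing about a hinge. Sliding windows largely remove that problem. They smooth the profile and may give extended strands somewhat higher RMSD than helices, but that is unlikely to erase the ordering. Rank correlation also makes any nonlinear relation between order parameters and RMSD unimportant.

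A spurious win could come from training overlap or from treating neighbouring residues as independent. Using nonredundant proteins outside the training set, with one correlation each, addresses both adequately. Floppy termini will supply some of the agreement, but the present scheme knows nothing about termini, so that is a legitimate gain. Ensemble spread also reflects sparse restraints as well as motion. This would matter for a claim about true dynamics, whereas the proposed claim concerns only ensemble variability.

A clear win is therefore very likely. Expect moderate positive correlations for most proteins, a minority near zero or negative, and a decisive signed-rank result with 180 proteins. Run the test as designed and schedule the integration on the assumption that it passes.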